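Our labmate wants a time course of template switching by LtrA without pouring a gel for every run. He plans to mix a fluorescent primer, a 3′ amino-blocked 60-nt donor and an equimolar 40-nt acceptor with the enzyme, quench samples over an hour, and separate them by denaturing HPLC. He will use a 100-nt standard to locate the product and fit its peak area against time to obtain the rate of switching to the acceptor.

Matching the standard's retention time will not show that the product contains acceptor. LtrA also transfers to other donor molecules, at their ends or within them, and the amino block does not prevent it. These cDNAs are about 90–110 nt long and may elute in his integration window. Sequencing of clones has shown that they form, though not what portion of the product they represent. His fitted curve could thus combine two different reactions.

He should run a parallel time course with primed donor and enzyme but no acceptor, using the same quench times, gradient and integration limits. Any fluorescence in that window cannot come from switching to the acceptor.

If it stays negligible throughout, he can fit the areas as intended. If it becomes appreciable, he should collect the peak from the complete reaction, amplify, clone and sequence it, and align the reads to primer, acceptor and the whole donor to see which contain acceptor. Without that sequencing, he should present the affected areas as upper limits on acceptor product.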